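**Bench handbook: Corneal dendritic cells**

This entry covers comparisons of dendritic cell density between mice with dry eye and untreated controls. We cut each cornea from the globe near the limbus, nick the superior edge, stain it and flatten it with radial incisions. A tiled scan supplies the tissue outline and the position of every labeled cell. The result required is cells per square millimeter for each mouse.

1. Inspect the edges and compare areas between groups. These cells are concentrated peripherally, so cutting farther inside the limbus lowers both count and overall density. A difference in dissection can therefore resemble a treatment effect.
2. Record positions by radius from the corneal apex and angle from the nick. The middle of an unevenly cut outline is an unreliable landmark.
3. Close the incisions digitally, because their varying placement wastes overlap. Arrange each thin ring of pixels in angular order as a centered row, omitting incision gaps and retaining counts. Leave folds and holes as missing values.
4. Superimpose every cornea at the apex and retain only locations present in all. This is the essential step, since it gives each mouse the same mix of center and periphery. If the nicks are unreadable, use the largest apex-centered circle that all preserve.
5. Divide the cells in that zone by its area, giving one value per mouse.
6. Report whole-cornea figures too, so readers can judge the influence of coverage. Changes in the excluded limbal zone remain untested.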